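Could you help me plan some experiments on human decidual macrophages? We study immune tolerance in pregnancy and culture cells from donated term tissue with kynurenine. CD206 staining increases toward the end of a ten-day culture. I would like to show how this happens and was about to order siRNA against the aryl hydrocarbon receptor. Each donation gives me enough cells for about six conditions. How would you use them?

Spend them on identifying the active molecule, which receptor knockdown cannot do. Your cells may be slowly converting kynurenine into quinolinate. Set up vehicle, kynurenine and equimolar quinolinate, then the same three with the kynurenine 3-monooxygenase inhibitor UPF648. Stain on day ten and verify reduced quinolinate production by mass spectrometry. If only quinolinate works under inhibition, investigate NMDA receptor signaling through Foxo1 and PPARγ. That model comes mostly from mouse cells, so yours may differ. If they make no quinolinate, or kynurenine works despite confirmed inhibition, try your siRNA and consider other metabolites.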